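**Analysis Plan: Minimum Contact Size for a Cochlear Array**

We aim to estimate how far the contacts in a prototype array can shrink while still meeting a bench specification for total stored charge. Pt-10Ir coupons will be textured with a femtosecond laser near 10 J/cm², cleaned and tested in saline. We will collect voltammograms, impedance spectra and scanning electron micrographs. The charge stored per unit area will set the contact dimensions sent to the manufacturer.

The usual preparation, ethanol sonication, would lead us to oversize the contacts. Within a minute it can strip 5–10 µm pieces from the texture, lowering charge storage and capacitance on a surface that still appears sound. Skipping cleaning risks undersizing them, because loose nanoparticles contribute temporary capacity. We will therefore use CO₂ snow, which stabilizes similarly, removes smaller pieces (up to 2–4 µm) and generally sacrifices less performance.

1. We will clamp each coupon and point the jet at the laser spot, about 30° to the stage.
2. We will spray one set after texturing and another during it. Concurrent spraying smooths one flank of the pillars and costs roughly 16% of the fluence, but may perform better here. We will measure the transmitted laser energy.
3. We will select the gentlest distance and duration that clear nanoparticles, measuring lost features at matched sites before and after spraying at about 1,000×, 5,000× and 20,000×. Concurrent spraying will require separate comparison coupons.
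4. At least three coupons per condition, including uncleaned controls, will undergo 45 cycles in phosphate-buffered saline (50 mV/s, −0.6 to 0.8 V against Ag/AgCl).
5. A surface will count as stable if cycling changes it much less than the controls. Direct image comparison will decide this, since height and area statistics from 0° and 15° tilt pairs are unreliable for such deep texture. Gray patches will be treated as possible saline residue.
6. We will rank stable conditions by charge storage capacity (CSC), the one-cycle ∫|I|dt per geometric area, and by Randles-fit capacitance per area. Impedance at 1 kHz discriminates too weakly.
7. We will calculate minimum area as required charge divided by CSC, carrying through the variation between coupons.

Evidence for this procedure is sparse, so we will confirm the estimate on contacts of the final size. It will not establish implanted durability.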